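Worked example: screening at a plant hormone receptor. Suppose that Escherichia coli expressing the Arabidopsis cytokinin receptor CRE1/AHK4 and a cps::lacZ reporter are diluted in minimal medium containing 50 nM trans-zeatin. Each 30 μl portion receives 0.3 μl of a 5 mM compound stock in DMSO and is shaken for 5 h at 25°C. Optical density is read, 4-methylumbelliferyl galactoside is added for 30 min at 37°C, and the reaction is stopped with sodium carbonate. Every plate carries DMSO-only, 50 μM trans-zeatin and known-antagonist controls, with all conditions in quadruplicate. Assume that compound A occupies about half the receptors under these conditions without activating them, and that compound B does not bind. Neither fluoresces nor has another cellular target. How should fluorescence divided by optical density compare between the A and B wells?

I start with what drives the signal. Zeatin-bound CRE1 feeds the Rcs phosphorelay, which induces β-galactosidase, which releases fluorescent methylumbelliferone. Each compound is diluted about a hundredfold, to 50 μM in 1% DMSO, so the solvent is matched. B leaves zeatin binding alone, while A removes about half the receptors from play.

I wonder whether spare signalling capacity could hide that loss. It would require half the receptors to drive the reporter almost fully. But 50 nM zeatin is a modest dose for this bacterial assay, so I expect a responsive part of the curve, and the 50 μM control will show the headroom.

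Could the detection step flatten the difference? That would require substantial substrate depletion or detector saturation within 30 minutes, which is unlikely if the high-zeatin wells read clearly higher. The warm incubation and carbonate treat both sets alike.

I therefore expect lower fluorescence per optical density with A, while B matches the DMSO control containing 50 nM zeatin. As a rough estimate, A should halve the zeatin-induced signal. The raw ratio will probably be somewhat above half because basal expression remains, and the phosphorelay need not respond exactly in proportion to occupancy.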